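A plant cell biologist would naturally assume that if a membrane lipid rises, a fluorescent sensor that binds it will move to the membrane. Yet in Arabidopsis roots, an induced kinase can greatly raise PtdIns(4,5)P2 while the sensor stays put. Perhaps native proteins outcompete it. Extracting and measuring the lipid reveals the change.

An immunologist might equally assume that a T cell which recognises a target will make the cytokine TNFα. Against normal cells it may make almost none, although it plainly releases its granules, probably because that takes less stimulation. In both fields, seeing the event depends on something further, which isn't guaranteed.

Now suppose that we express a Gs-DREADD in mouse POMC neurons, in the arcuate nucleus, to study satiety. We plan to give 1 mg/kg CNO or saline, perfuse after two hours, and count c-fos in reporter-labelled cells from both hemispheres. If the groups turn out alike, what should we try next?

Notice how much must happen between the event and our evidence for it. Wherever there is such a chain, a negative may mean only that a late link failed. Receptor signalling is our lipid rise or target recognition, and c-fos is our sensor movement or cytokine. We might rebuild a construct that was working all along.

There is a precedent next door. In AgRP neurons, Gs activation can phosphorylate CREB and sustain feeding for days without detectable c-fos, although Gq induces it. The cause is unknown, and Gs does induce c-fos in some cell types, so for POMC neurons this is only a suspicion.

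To test it, stain adjacent sections for phosphorylated CREB and for the receptor's tag, and add reporter-only mice given CNO. If signalling is intact, the percentage of reporter cells with phosphorylated CREB should exceed that in both controls. If it does, make that the primary endpoint and power the main experiment on it.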